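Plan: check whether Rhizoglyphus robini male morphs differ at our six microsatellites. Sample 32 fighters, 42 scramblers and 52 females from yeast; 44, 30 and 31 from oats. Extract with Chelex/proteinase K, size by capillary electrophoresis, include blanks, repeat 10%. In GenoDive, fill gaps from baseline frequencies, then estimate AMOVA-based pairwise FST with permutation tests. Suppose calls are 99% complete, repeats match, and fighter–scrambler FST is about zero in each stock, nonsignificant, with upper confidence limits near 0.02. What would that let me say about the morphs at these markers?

I start with what microsatellite FST analysis was built around: diploid, sexually reproducing organisms that give enough DNA for both alleles to amplify. Bulb mites are sexual and diploid, so the haplodiploidy of some other mites isn't a concern. They are tiny, though, so I wonder about allelic dropout from Chelex extracts. To hide a real difference, it would have to be frequent enough to distort allele frequencies, which fits poorly with matching repeats and 99% complete calls. Filling gaps from pooled frequencies pulls groups together, but replacing 1% of calls will barely move FST.

The method also assumes two copies of each locus, whereas males have a single X. An X-linked marker would make every male look homozygous, which I could spot against the females. Both morphs are male, however, so their allele frequencies would still be compared on equal terms. That locus would carry less information, but it wouldn't erase a difference.

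Could the unequal group sizes hide something? Raw allele counts depend on sample size, but AMOVA accounts for the number in each group, and permutation preserves those numbers. Comparisons of 32 with 42 and 44 with 30 are only mildly unbalanced, costing roughly 2–4% in sampling variance relative to equal splits. That is far too little to conceal substantial differentiation.

So I would say that, within each stock, fighters and scramblers show no detectable allele-frequency differentiation at these six microsatellites, and that multilocus FST much above 0.02 is unsupported, treating that limit as approximate with so few loci. This is what I'd expect of two morphs in one interbreeding population. It leaves room for very small differences, and it doesn't address whether morph is heritable or whether the morphs differ at causal loci elsewhere in the genome.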